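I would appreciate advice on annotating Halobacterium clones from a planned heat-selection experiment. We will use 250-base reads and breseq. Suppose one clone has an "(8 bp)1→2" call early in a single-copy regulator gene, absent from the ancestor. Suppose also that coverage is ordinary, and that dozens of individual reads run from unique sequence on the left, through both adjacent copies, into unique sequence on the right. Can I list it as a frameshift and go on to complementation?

Yes. List it as an 8 bp tandem duplication that shifts the reading frame.

A call of this length is misleading when it represents only the target site duplicated by an insertion sequence. In Halobacterium, breseq can display that short repeat while omitting the kilobase or more of DNA between its copies. In that arrangement, a short read entering from either flank runs into the element and cannot reach the other flank.

Your reads contain the left flank, both copies and the right flank in one continuous sequence. A 250-base read has no room for a kilobase element between those landmarks. This is direct evidence of the structure, and it does not depend on how repeats are annotated in your reference or where reads from mobile elements map.

Add the eight bases to the ancestral coding sequence and translate it to find the new stop codon. Report the position and predicted protein change. Then introduce the intact regulator gene into the evolved clone and compare its growth at the selection temperature with that of an empty-vector control.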